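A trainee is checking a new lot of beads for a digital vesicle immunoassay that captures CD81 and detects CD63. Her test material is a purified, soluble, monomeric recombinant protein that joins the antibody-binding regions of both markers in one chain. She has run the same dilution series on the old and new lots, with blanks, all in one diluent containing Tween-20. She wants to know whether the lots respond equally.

**When can Tween-20 mislead someone using this antibody pair?**

It can do so when the two markers sit in a vesicle membrane. High concentrations can raise the reading as much as roughly threefold, probably by breaking each vesicle into several pieces that retain both proteins. For such samples, around 20 minutes of cooled, detergent-free sonication is the better-supported negative control, although the evidence is slim and a time course should confirm it.

**Could that multiplication occur in her tubes?**

No, it could not. Her material has no membrane, and both binding regions belong to a single molecule. Tween-20 does not cut the chain or create more objects carrying both. Any effect of the diluent on antibody binding is part of the conditions under which both lots are being tested.

**How should she compare the lots?**

She should proceed as usual. She subtracts each lot's blank, plots average enzymes per bead against concentration, and divides the new slope by the old within the linear range. She accepts the lot if that ratio, the background and the precision meet her laboratory's limits.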